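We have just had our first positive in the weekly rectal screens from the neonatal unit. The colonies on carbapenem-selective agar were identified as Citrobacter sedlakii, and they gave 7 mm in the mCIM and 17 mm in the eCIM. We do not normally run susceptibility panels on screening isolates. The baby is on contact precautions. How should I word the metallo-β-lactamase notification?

Write "mCIM/eCIM positive; carbapenemase and enzyme class unconfirmed; susceptibility and molecular results pending," and keep the precautions.

Growth on selective agar does not prove resistance. This species carries SED-1, a chromosomal class A enzyme whose weak activity may empty a meropenem disk at the mCIM's heavy inoculum. EDTA plus meropenem may suppress the cells and so imitate metallo-β-lactamase (MBL) inhibition. That mechanism is inferred and its frequency is unknown, so test your isolate.

1. Order carbapenem and ceftazidime-avibactam MICs and carbapenemase PCR. Resistance with an MBL gene confirms your original reading.
2. Treat low MICs, negative PCR and ceftazidime-avibactam susceptibility as only suggesting a false positive. Producers of the MBL IMP-27 can look similar.
3. Check the class by repeating the mCIM with imipenem and imipenem-relebactam disks, including known serine and MBL controls. A zone restored by relebactam supports a serine enzyme, while the MBL control should stay unchanged.
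4. If doubt remains, sequence for carbapenemases that your panel misses.

Finish the inhibitor testing or sequencing before anyone dismisses the result or takes the baby off precautions.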